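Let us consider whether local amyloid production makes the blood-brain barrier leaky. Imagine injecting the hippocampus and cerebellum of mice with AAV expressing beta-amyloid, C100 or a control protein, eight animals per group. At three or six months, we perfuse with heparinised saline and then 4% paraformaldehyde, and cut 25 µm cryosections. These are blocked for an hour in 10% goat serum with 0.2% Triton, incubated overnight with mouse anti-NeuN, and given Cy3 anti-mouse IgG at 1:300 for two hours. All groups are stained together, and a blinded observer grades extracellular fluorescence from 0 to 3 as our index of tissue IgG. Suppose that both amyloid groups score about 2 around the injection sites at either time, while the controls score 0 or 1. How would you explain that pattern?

The Cy3 secondary recognizes both the applied mouse anti-NeuN and the animal's own IgG. NeuN staining lies in neuronal nuclei and cell bodies, whereas saline perfusion removes most circulating IgG. Diffuse extracellular fluorescence therefore points to IgG that entered the tissue during life.

Nonspecifically bound primary antibody could contribute, but ordinary background should be similar in sections blocked and stained together. It would fail to cancel only if amyloid-expressing tissue retained more antibody, for example on deposits or dying cells. That binding would have to add one to two grades with both constructs at both times. It would tend to mark discrete deposits or debris, and is a less likely source of broad extracellular staining than endogenous IgG, which this secondary detects readily. Adjacent sections stained without the primary would confirm the source.

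Injection injury could also admit IgG, but the controls share the needle, vector and expression of a foreign protein. Their scores of 0 to 1 show how much those factors contribute. Poor perfusion would mainly leave signal within vessels and should not consistently follow the amyloid constructs.

The best explanation is that local expression of beta-amyloid or C100 increases blood-brain barrier permeability, allowing plasma IgG to accumulate around the injection sites. Similar scores at three and six months are consistent with a sustained disturbance, although these grades do not measure the current leak rate. The pattern does not distinguish direct vascular injury from leakage secondary to inflammation, and C100 need not act solely through beta-amyloid.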